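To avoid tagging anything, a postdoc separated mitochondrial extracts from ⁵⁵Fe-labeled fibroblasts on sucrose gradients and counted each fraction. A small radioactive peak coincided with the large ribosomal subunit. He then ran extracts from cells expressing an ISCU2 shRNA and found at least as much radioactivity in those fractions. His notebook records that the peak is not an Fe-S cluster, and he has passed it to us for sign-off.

Most people would reach for ISCU2 first, but its depletion floods mitochondria with iron, which may sediment as aggregates across the ribosomal fractions. A real cluster could vanish while counts hold or grow.

He should instead silence the proteins that ligate the particle's clusters. Provided lysate ⁵⁵Fe per milligram stays level, a peak that shrinks relative to protein loaded supports specific binding. He should also blot the fractions to check assembly. Labs disagree about this interference, and gradients may behave differently from resin, so he should examine whether ISCU2 depletion raises lysate iron and counts in ribosome-free fractions.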